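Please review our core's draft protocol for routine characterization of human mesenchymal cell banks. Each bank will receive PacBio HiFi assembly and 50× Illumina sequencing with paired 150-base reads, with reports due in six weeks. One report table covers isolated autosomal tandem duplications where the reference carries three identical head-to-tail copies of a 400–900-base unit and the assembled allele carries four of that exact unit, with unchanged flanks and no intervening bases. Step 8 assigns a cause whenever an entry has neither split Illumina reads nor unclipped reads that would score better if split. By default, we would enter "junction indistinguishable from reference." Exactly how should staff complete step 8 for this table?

Let the repeat unit be U, with a length of 400–900 bases. The reference reads left flank, UUU, right flank, and the assembled allele reads left flank, UUUU, right flank. Step 8 asks why the extra copy produces neither split reads nor reads that would align better if split.

A 150-base read is shorter than U, so it can cross at most one boundary. It must lie within a flank, lie within a unit, cross between a flank and a unit, or cross from the end of one unit into the start of the next. Every one of those sequences already occurs in the reference. The duplication raises the number of head-to-tail junctions from two to three, but with identical units, unchanged flanks and no inserted bases, it creates no new 150-base sequence. Every read therefore has a continuous reference alignment, and splitting cannot improve its score.

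The competing explanations can now be tested. Insufficient coverage is not the cause, because even unlimited depth would supply no distinctive junction read. An aligner's reluctance to split is not the cause either, since there is no better alignment to miss. A novel junction could arise from a single-copy reference, divergent units or inserted sequence, but the table's definition excludes all three. Read depth or pair spacing may carry some information about copy number, but neither changes the split-read question. Nor does the missing signal suggest an assembly error, since a correct four-copy assembly predicts exactly this absence, and the whole array, at most 3.6 kilobases, fits comfortably within a typical HiFi read.

Staff should enter "junction indistinguishable from reference" for every entry in this table that triggers step 8, with no further investigation. For alleles meeting the stated definition, this carries no real risk of assigning the wrong cause.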